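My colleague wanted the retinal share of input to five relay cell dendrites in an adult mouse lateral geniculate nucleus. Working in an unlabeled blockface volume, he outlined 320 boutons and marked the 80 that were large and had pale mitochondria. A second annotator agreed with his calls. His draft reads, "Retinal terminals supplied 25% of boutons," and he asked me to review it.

That figure is only putatively retinal and may be inflated. Interneuron dendritic terminals (F2 boutons) can be equally large and pale, so both annotators could share one mistake. Search each candidate's whole surface, and reclassify it as F2 if it receives synapses as well as making them. Trace the rest, excluding those arising from dendrites with presynaptic sites. Labs report mixed results, so record how many calls change here. Until then, write, "Of 320 boutons, 80 were large with pale mitochondria; these putative retinal boutons may include interneuron dendritic terminals."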